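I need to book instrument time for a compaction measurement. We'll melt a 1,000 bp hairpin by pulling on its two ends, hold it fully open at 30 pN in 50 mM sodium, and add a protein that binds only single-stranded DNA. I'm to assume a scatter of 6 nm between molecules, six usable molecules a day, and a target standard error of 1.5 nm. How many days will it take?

This is force-melted DNA with both halves still present, so I should think before counting replicates. An unloaded chain that gets attached alongside a loaded one takes some of its tension and lets it retract. In overstretched duplex, protein bridges probably do this, mimicking about 0.05 nm/nt of compaction at 80 pN. Averaging wouldn't remove that, and I'd need extra days for a true single strand.

Is anything unloaded here, though? A fully opened hairpin is one continuous strand. Its complementary arms lie end to end, each already bearing the entire 30 pN, so there is no slack partner to recruit. I can read shortening as compaction, with no second substrate.

That leaves ordinary statistics: (6/1.5)² is 16 molecules. At six a day, I'll book three days.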